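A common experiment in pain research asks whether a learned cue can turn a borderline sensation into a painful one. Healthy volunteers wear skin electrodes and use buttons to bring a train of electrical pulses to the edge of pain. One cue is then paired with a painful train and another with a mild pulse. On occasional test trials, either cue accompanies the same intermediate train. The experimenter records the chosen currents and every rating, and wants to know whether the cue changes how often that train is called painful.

Set the test stimulus well below what the volunteer's own adjustment suggests, and check it under test conditions. Reusing the self-set threshold tends to overshoot, probably because a controlled, anticipated stimulus hurts less than an imposed one. Intervening painful trials may also sensitize the volunteer. Even after aiming below threshold and cutting five pulses to three, you may find about three quarters of test trials painful. Ratings cluster near the boundary, so a few points of overshoot change many answers.

1. Teach a scale on which −50 is no sensation, 0 is pain threshold and +50 is the worst imaginable pain.
2. Make calibration resemble testing, with a neutral cue of the same type as the conditioned cues.
3. Have the volunteer adjust five pulses, each lasting 0.5 ms and separated by 5 ms, to −5 or lower.
4. At that current, use one pulse for non-painful trials, seven for painful trials and at most three for tests.
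5. Pilot with computer-delivered tests mixed unpredictably among conditioning trials. This is the decisive check. Find the proportion rated above zero for each cue, and aim for an average near 50%.
6. If the average is too high, try two pulses or a target of −10. Both corrections are untested, so pilot again. Confirm that the painful train still hurts, and lengthen it if necessary.
7. Recalibrate between blocks to follow drift, keeping the test train identical for both cues. Track current, mean rating and proportion painful. Recalibration does not remove the bias, and ratings can climb while rising currents suggest habituation. If both rise, suspect overcorrection.

Measure conditioning as each person's difference between cues, since distance from 50% also reflects calibration.

The evidence is limited to healthy, mostly female young adults receiving vibration cues, and the cause is uncertain. Estimate the correction locally, as it may not apply to patients, other pulse timings or computer-controlled staircases.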